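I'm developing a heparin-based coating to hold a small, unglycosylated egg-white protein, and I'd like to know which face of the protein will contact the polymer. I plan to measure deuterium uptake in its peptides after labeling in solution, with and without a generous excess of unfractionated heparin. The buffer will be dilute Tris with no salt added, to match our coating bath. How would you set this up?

What stands out is a small protein meeting long chains with almost no salt. Under those conditions, even equimolar heparin can make everything look shielded and strip away peptide coverage. Will your protein behave that way? My guess is yes, though labs report different outcomes.

Find out by labeling for 30 seconds at five, two and one protein per chain, beside protein alone. Look for tighter protection and more recovered peptides at five than at two. Drop the generous excess, and use five per chain unless equimolar gives a clear, well-covered patch.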